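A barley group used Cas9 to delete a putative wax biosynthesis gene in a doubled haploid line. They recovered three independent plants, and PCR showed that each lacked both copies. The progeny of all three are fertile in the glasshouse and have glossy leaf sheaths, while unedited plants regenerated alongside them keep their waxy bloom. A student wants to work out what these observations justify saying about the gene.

Each plant's genome equals the parent's, plus the deletion, plus incidental changes. Agreement implicates the deletion provided those incidental changes do not recur. In a heterozygous parent they can, since editing or selection may repeatedly turn linked A/B sites into A/A, making genome-wide comparison necessary. A doubled haploid, however, starts as A/A throughout. Copying one homolog over the other therefore exposes no hidden variants.

It follows that the standard inference holds. Report the gene as dispensable in the glasshouse and implicated in wax deposition, with the usual allowance for suppressors or aneuploidy.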